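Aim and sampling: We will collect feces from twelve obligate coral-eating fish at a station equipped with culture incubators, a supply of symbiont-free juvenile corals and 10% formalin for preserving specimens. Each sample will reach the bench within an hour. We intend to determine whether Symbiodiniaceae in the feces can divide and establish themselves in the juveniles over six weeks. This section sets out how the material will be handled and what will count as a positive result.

Most investigators would begin by putting fresh material into culture medium and offering it to the corals, and that is the correct choice here. Preserved samples are too readily dismissed when the question is how many symbionts were alive, since trypan blue leaves cells that entered 10% formalin alive golden-brown and turns previously dead ones blue. Our outcomes, however, are division and colonization, and no fixed cell can do either.

Each sample will therefore be split, unfixed, between culture vessels and juvenile corals. Uninoculated medium and unexposed juveniles will serve as controls. A culture will be positive if symbiont numbers rise over successive counts, and a juvenile will be positive if symbionts appear and persist in its tissue. The donor fish will be the unit of replication.

We expect only about half of the samples to yield cultures. Dye counts will not be used to select samples or forecast success, and a failed culture will not be taken to mean that every cell was dead. We will proceed with fresh inocula and report culture establishment and colonization separately.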